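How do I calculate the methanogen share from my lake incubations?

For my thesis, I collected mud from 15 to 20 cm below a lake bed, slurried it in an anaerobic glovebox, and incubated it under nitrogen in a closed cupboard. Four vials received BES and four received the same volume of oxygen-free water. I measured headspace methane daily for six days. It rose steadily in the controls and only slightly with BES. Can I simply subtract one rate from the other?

Yes, you can. Subtraction becomes misleading in oxygenated, illuminated water, where BES can stimulate methane production by other processes, possibly involving photosynthetic bacteria. There, extra production can hide inhibition, and attribution needs independent evidence such as mcrA transcripts. Your buried mud was incubated without oxygen or light, which is the conventional setting for this inhibitor, so use the ordinary calculation.

1. Convert each reading to moles of headspace methane with n = xPV/RT. Here x is the calibrated methane mole fraction, P is absolute pressure, V is headspace volume, R is the gas constant, and T is temperature in kelvin.

2. Add dissolved methane, using Henry's law at your incubation temperature. Also add back the methane removed in earlier samples.

3. Plot total methane against time for each vial and fit a slope over the linear period. Use the same window for both treatments. Inspect the first day, since methane already in the mud can escape into the headspace and resemble production.

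4. Divide each slope by the dry mass of sediment in that vial. Average within treatments, counting each vial as one replicate.

5. Subtract the mean BES rate from the mean control rate. The standard error of this difference is the square root of the sum of the two squared standard errors. A Welch interval will give you confidence limits.

6. Divide the difference by the control rate to obtain the fraction of production that BES suppressed.

Report the result as BES-sensitive methanogenesis, along with the dose, temperature and fitting window. BES does not always reach or stop every methanogen in mud, so the estimate is conservative, and the small remaining rate does not establish another pathway. Your strong decrease supports the straightforward reading that methanogens made most of the methane in these vials.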